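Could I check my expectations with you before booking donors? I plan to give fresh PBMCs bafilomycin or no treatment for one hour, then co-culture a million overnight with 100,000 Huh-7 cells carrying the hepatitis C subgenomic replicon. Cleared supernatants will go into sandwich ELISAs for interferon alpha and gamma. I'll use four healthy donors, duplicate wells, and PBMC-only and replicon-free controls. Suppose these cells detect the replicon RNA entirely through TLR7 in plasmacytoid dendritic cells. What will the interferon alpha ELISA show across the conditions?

TLR7 senses RNA inside acidified endosomes, and bafilomycin blocks the proton pump that acidifies them. The replicon makes no virions, but its RNA can reach plasmacytoid dendritic cells through close contact and vesicle transfer. A million PBMCs should contain roughly a few thousand of those cells, enough for measurable interferon alpha overnight, while the Huh-7 cells contribute essentially none.

Could bafilomycin lower the signal just by harming cells or hindering secretion? At the usual nanomolar doses, an hour's pretreatment is unlikely to disable PBMCs generally, and any such effect would push the same way. It would matter for proving the pathway from this inhibitor alone, but you are taking TLR7 as given, so the prediction holds.

I'd expect clear interferon alpha from untreated PBMCs with replicon cells, falling to or near background with bafilomycin. PBMCs alone and PBMCs with replicon-free Huh-7 cells should sit at or near the detection limit, with or without the drug. The positive signal may vary severalfold between donors, but all four should show that pattern.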